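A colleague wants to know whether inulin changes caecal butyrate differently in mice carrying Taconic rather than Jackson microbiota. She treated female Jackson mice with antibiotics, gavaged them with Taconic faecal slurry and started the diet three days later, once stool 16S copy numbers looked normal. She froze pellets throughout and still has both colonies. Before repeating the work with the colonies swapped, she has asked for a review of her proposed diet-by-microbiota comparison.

Most people would go straight to comparing butyrate by diet and assigned donor. That assumes the donor community was present when feeding began. However, gavage takes about a week to establish it, whether the slurry is faecal or caecal, so her inulin probably acted on a partial community. Normal copy numbers offer no reassurance, because bacterial load returns within days even in mice given nothing.

She should first sequence the pellets from the start of feeding, looking for gain of Taconic-specific variants and loss of Jackson ones. If replacement was incomplete, she cannot separate inulin's effect on an established community from its effect on colonisation.

For a repeat, I recommend housing each depleted recipient with one untreated, age-matched Taconic female. Stool becomes donor-like in roughly a day, making day three a reasonable start. She should verify this against both untreated colonies and an antibiotics-only group, remembering that donors left in the cage also eat the diet.

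The swap needs its own four-week pilot. Gavage that works one way can fail in reverse despite antibiotics, and she cannot assume shared cages would rescue it.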